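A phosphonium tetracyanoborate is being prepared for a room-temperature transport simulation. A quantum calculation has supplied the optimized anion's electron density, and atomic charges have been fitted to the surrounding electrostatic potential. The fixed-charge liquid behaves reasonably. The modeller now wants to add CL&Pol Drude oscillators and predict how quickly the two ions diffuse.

Diffusion follows from forces, which now include induced dipoles, μ = αE. The exterior potential barely constrains buried atoms, so fitted charges can distort E and hence μ. This plausibly, though unprovenly, explains why CHELPG tetracyanoborate can cluster and diffuse severalfold too slowly once polarized.

Therefore partition the density instead: q_A = Z_A − ∫w_A ρ dr, with w_A being atom A's share of the superposed free-atom densities. Adding zero-sum charges that reproduce each atomic dipole gives atomic dipole moment corrected Hirshfeld (ADCH) charges. Use these unscaled, scale only cation–anion Lennard-Jones well depths, and verify density and diffusion experimentally.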